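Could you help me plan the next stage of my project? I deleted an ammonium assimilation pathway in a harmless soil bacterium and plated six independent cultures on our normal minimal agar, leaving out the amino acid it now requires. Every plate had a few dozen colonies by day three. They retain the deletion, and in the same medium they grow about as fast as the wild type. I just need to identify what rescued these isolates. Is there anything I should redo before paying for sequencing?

Go ahead and sequence them. I would have asked for a repeat with several times more ammonium if your plates had been empty, because replacement pathways often start out too inefficient to support colonies on an ordinary recipe. Yours gave vigorous mutants from every culture at the normal level, so substrate supply has plainly not blocked this selection.

Here is how I would proceed.

1. Purify and freeze one or two isolates per culture. Colonies from the same culture may be siblings.
2. Sequence their genomes together with the deletion parent. Look for genes hit independently, and examine read depth so that you catch amplifications.
3. Introduce the candidate changes into a clean parent, individually and in any combinations you find. Compare growth with the original isolates and the wild type in your current medium.
4. Knock out the enzyme you suspect is doing the work, and repeat the plating as before. Losing the suppressors would show that they rely on it under these conditions.

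That will answer your question without any new media.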